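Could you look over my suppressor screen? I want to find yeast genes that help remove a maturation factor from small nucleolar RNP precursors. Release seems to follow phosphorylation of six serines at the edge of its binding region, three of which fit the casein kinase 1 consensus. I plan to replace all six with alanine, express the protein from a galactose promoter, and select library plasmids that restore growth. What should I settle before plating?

Choose your screening allele by comparing partial mutants with the six-alanine version first. Removing every serine may loosen binding and bypass regulated release, leaving nothing to suppress.

Build the consensus triple, its overlapping pairs, the triple plus a neighbour and a glutamate triple alongside your planned construct. Measure induced growth and retention on gradients. Screen with the most strongly retained allele that impairs growth, ideally one whose glutamate counterpart is healthy. Evidence for such masking comes from a single protein, so let your own measurements decide, even if they favour all six.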